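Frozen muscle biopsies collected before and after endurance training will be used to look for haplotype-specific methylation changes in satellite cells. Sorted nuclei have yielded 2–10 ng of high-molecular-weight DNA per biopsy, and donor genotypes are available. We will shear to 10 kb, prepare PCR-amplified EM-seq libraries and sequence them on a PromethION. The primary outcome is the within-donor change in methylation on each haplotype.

The default would be to use kit conditions and sequence the weakest libraries more deeply. However, denaturation at 85 °C in 20% formamide appears to destroy long templates, so added depth would largely buy duplicates.

**Preparation.** All samples will be denatured with more solvent and less heat. The bead-purified TET2/BGT product will be collected in 6.6 µL and mixed with 13.4 µL formamide, for approximately 67%. Ten minutes at 80 °C will be followed by immediate chilling. We will dilute directly into a 100 µL APOBEC reaction, which remains effective at 13.4% formamide. Purification, KOD One amplification and size selection with 0.85 volumes of ProNex beads will complete the libraries.

**Verification.** We anticipate higher yield, but the gain in complexity and its mechanism are less secure. One spare sample will therefore be halved and processed both ways with the same cycle number. Duplicate fraction and CpGs covered will be compared after subsampling to a common depth.

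**Analysis.** Unmethylated spike-in DNA will be checked first, because incomplete deamination would inflate methylation. Reads will then be deduplicated, phased and compared within donors.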